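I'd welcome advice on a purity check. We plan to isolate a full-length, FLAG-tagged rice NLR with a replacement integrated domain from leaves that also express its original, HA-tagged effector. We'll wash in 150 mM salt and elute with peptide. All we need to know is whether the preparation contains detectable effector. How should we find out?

You're changing one contact and recovering a protein that may offer others, so the effector could well persist. An original effector can travel with the rest of an NLR even when it shows no binding to the new domain and triggers nothing. Anyone reading that band as recognition could wrongly reject a successful swap, and would need a domain-deleted receptor and an activation assay.

That mistake depends on assigning the band to a particular contact or function. You're asking only what is in the tube, and effector carried through by any contact counts equally.

Go ahead with a standard immunoprecipitation using your intended washes. Blot input and eluate for HA and FLAG, with a preparation from effector-free leaves to check antibody specificity. A specific HA band in the eluate means that your preparation contains the effector.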